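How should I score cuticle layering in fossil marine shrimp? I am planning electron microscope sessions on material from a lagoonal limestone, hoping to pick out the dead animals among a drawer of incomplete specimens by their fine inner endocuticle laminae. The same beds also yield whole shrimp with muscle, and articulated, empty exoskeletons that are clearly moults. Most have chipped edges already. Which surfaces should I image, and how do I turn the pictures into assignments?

Image your whole specimens before the drawer, because you first need to know whether those laminae separate anything. In thin-shelled fossil prawns, moults can keep them, so treating them as a sign of death risks counting shed shells. That rests on limited, qualitative evidence from one phosphatised freshwater species. For marine shrimp it is a possibility to check, as follows.

1. Pick three to five carcasses containing muscle and the same number of clear moults, similar in size and from the same beds. Choose them without reference to layering.
2. Image existing breaks at the same body position on each.
3. Have someone code the images, then score the inner laminae without knowing which group each came from.

If only the moults consistently lack inner laminae, keep lamination as supporting evidence, and confirm the pattern on more specimens or flat sections. If moults retain them, or carcasses lack them too, the criterion cannot sort your drawer. Until it passes this check, label every piece with no other evidence "indeterminate".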